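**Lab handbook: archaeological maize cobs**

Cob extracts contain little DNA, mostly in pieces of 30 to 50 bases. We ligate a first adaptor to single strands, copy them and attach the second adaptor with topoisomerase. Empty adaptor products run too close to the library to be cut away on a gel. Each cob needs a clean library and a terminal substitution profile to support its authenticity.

1. Order the first adaptor with a dSpacer, a stable abasic analogue, in place of uracil near its 5′ end. This suppresses dimers without digestion. Specify a short, 5′-phosphorylated, HPLC-purified oligo, since unphosphorylated contaminants probably feed dimer formation.
2. Ligate, copy with Taq, add the second adaptor and purify. Taq reads through the cob's uracils.
3. **Do not digest dimers with uracil-DNA glycosylase (UDG) and APE 1.** UDG also attacks deaminated sample cytosines, and the copy is still incomplete. You can lose 3′ C-to-T while 5′ damage, yield and mapping rate look normal.
4. Hold the PCR mix at 72°C for five minutes before denaturing, to fill the nick. Amplify with a uracil-tolerant polymerase so that damaged templates are retained.
5. Include a blank and an input dilution series, because dSpacer controls dimers less well than digestion when DNA is very scarce.
6. Sequence lightly and plot each end separately. Both should show rising C-to-T. Evidence for the signal loss is limited, so compare treated and untreated aliquots before adopting any digestion step.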